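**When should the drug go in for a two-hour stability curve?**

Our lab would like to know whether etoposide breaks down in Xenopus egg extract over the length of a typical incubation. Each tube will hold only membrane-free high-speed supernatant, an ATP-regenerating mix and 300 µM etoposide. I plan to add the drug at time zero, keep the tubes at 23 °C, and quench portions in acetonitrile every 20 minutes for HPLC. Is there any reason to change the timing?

A hasty reading of an etoposide experiment can blame the DNA damage checkpoint for too much, but that risk concerns reactions containing nuclei. When Xenopus extract receives sperm and 300 µM etoposide simultaneously, the nuclei stay small and carry less of the kinase Cdc7 on their chromatin, and checkpoint inhibitors don't bring the Cdc7 back. Agreement between labs is incomplete, so people assembling nuclei should test addition at 0 against 30 minutes, with and without caffeine to suppress the checkpoint.

Your ingredient list has no sperm and no membranes. There will be no nucleus to stunt and no sperm chromatin for Cdc7 to bind, and you are measuring the drug molecule itself. Whatever causes those defects, they cannot affect this curve.

Quench your first portion immediately after mixing, spin out the precipitated protein, and process the later portions identically. Divide each etoposide peak area by the starting area to get the fraction remaining, and plot that against time. Add the drug at time zero, just as you planned.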